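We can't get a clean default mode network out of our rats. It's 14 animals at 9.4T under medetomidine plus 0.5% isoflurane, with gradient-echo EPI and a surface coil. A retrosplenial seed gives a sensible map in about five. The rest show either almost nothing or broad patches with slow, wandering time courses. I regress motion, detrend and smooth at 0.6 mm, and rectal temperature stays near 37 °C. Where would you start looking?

I'd start with the animals' physiology, since sedation depth and CO2 can vary despite stable temperature.

1. Compare good and bad rats on breathing, heart rate, oxygen saturation and time since induction. Residual isoflurane can suppress networks or produce widespread synchrony. Keep induction brief, check the infusion line (typically 0.05 mg/kg medetomidine, then 0.1 mg/kg/h subcutaneously) and scan at a fixed delay of at least 40 minutes.

2. Remove the drift that detrending misses. Band-pass at about 0.01 to 0.2 Hz and regress ventricular and muscle signals, comparing with and without global signal regression. You can try this on existing data.

3. Check retrosplenial temporal SNR and seed registration in the empty maps. Low SNR calls for better coil placement and shimming.

If physiology stays unstable, ventilate and monitor CO2.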